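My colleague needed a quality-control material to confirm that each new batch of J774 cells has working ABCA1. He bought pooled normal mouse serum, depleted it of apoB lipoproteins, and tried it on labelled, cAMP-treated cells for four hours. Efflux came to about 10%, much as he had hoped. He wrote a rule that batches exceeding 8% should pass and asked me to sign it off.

I would withhold approval, because cells with no functioning ABCA1 could pass. Unlike human serum, mouse serum probably owes only around one of those ten percentage points to the transporter, and plausibly anywhere from zero to two. Losing it would leave about 9%.

That estimate is provisional. He can check it by testing the pool with and without cAMP and subtracting the blank-corrected untreated efflux from the treated value. For batch approval, he should switch to lipid-free apoA-I and require a severalfold rise with cAMP.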